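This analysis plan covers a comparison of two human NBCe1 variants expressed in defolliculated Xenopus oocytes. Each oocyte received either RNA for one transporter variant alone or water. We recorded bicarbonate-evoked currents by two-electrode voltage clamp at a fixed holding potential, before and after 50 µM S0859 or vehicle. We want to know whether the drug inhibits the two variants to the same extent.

Comparing raw current losses would confuse expression level with drug sensitivity, so each oocyte will serve as its own reference. S0859 can also block GABA-A receptors, which undermines conclusions drawn from GABA-dependent neural activity. These oocytes were given only transporter RNA and lack those receptors, so the standard analysis applies. We will subtract the mean current of water-injected oocytes, calculate inhibition as 1 − I_after/I_before, and allow for rundown using the vehicle group. We will then compare variants across donor frogs, interpreting the reduction as transporter inhibition.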